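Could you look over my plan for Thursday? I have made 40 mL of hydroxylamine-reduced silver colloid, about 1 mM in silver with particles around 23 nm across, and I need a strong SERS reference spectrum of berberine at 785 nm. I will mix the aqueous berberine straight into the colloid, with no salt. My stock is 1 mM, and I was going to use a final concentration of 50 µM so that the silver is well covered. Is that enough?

Saturating the surface is the usual approach, but berberine also controls how your silver aggregates, and an excess costs severalfold in signal. Use 1 µM final instead. Dilute your stock to 20 µM, add 50 µL to 950 µL of colloid, and measure immediately. The peak is sharp: expect a weak plateau at 10-100 µM and nothing at 0.1 µM. Neither a monolayer calculation nor a colour change will locate it. Because the optimum is approximate, check neighbouring concentrations and look for the strongest extinction band near 700 nm.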